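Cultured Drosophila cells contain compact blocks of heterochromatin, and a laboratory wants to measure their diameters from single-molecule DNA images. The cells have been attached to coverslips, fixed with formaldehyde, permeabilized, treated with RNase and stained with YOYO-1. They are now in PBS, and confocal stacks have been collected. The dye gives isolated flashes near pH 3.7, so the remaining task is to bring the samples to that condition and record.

A measured diameter equals the original diameter multiplied by whatever scaling the preparation causes. For uniform contraction, that scaling is (V_after/V_before)^(1/3). Simply pouring on dilute acid can leave fixed nuclei with about 60% of their volume after ten minutes, although low salt would suggest swelling. Diameters would then read about 0.84 of their former size.

That ratio has only narrow support from one human cell line, and fly heterochromatin may contract differently from its surroundings. No borrowed factor can reliably undo the change, so it must be minimized. Since slow acidification distorts much less, the acid should form gradually around the cells.

Seal them in fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Gluconic acid accumulates over three to five hours, which you can follow in a second preparation. Record near pH 3.7, when about 20% of the fluorescence remains, and expect better localizations too. Finally, repeat the confocal stacks on the same nuclei. A volume ratio near one supports the diameters, without guaranteeing the finest detail.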